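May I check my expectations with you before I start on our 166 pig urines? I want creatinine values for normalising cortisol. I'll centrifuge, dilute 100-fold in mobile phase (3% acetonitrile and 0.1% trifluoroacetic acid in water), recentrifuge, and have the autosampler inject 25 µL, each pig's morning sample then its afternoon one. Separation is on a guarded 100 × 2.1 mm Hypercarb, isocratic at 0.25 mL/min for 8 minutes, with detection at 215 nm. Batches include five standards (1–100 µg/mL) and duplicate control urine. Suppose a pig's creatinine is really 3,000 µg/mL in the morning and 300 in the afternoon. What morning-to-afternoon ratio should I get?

After 100-fold dilution, the samples contain 30 and 3 µg/mL, both within the calibration range. Because the diluent is mobile phase, a 25 µL injection should give acceptable peaks, with similar broadening for samples and standards.

Carryover deserves a calculation because the concentrated sample comes first. Transferring 0.1% would raise the afternoon result to 3.03 µg/mL and give a ratio of 9.9. Even 1% would give 9.1, and reaching 8 would take 2.5%. Creatinine is small, water-soluble and protonated in this eluent, so it should rinse readily from the injector and elute cleanly from the carbon within the run, which passes roughly eight column volumes. Percent-level carryover is therefore unlikely, and a blank after the top standard would show it.

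Graphitic carbon holds aromatic urine constituents more strongly, and these could gradually shift retention or disturb the baseline at 215 nm. However, each injection contains only 0.25 µL of urine, the column is guarded, and the control urines should reveal any drift that calls for a strong wash.

The expected morning-to-afternoon ratio is about 10 to 1, with dilution-corrected results close to 3,000 and 300 µg/mL. The planned injection order can stay.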